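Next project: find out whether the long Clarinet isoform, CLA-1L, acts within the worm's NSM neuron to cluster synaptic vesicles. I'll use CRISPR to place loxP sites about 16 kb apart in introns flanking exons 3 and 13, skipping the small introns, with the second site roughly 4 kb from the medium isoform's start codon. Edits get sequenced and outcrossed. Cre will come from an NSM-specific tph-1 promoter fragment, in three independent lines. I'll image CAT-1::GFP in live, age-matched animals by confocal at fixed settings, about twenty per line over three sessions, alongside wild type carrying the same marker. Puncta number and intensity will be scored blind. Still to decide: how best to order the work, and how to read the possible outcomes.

The design attributes any defect to excision in NSM, so the main alternative is that the loxP insertions already impair CLA-1L everywhere. They would have to disrupt splicing or an important regulatory element substantially. That is unlikely for 34-base sites placed away from splice junctions in large introns, and imaging the floxed strain without Cre settles it cheaply.

Excision might also remove regulatory sequence for the medium isoform. The roughly 4 kb left before its start codon is generous for a worm promoter, so a major effect is unlikely. A more practical limit is that late or mosaic excision could leave enough protein to hide a requirement, which mainly weakens a negative result.

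The best order is to sequence and outcross the floxed allele, introduce CAT-1::GFP, and confirm normal puncta before adding Cre. Next, establish the expected phenotype with a whole-animal CLA-1L mutant, obtainable by germline excision. Then image the three Cre lines alongside their Cre-negative siblings, wild type and Cre without loxP sites, checking NSM specificity with a recombination reporter.

If only floxed animals carrying Cre show diffuse CAT-1::GFP with fewer or dimmer puncta, CLA-1L is required within NSM for vesicle clustering. This is the likeliest outcome for a presynaptic scaffold, provided the whole-animal mutant is defective. A partial phenotype suggests incomplete excision or persisting protein before it suggests another cell. Normal puncta support action elsewhere only once early protein loss in NSM is confirmed. A defect without Cre would call for relocating the sites.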